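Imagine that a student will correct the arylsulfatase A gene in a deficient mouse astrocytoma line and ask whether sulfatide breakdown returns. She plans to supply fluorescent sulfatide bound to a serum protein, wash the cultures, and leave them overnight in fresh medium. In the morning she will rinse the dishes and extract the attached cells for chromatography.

**1. What goes down the drain with the morning rinse?**

She loses the overnight medium and every product released into it. In human fibroblast cultures, that fraction gives far stronger product bands than the cells. She should collect it and recover its lipids on a C18 column, while continuing to extract cells until she sees where her line leaves most of its products.

**2. How should she supply the substrate?**

Serum albumin is a comparatively poor carrier for deficient astrocytoma cells, and FuGENE HD raises their associated label three- to fourfold. A subconfluent 35 mm dish needs 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and then combined with 1.5 µL of the reagent. Six hours at 37 °C, followed by washing and an 18-hour chase, is a suitable schedule.

**3. What would count as rescue?**

Neither brighter cells nor fatty acid alone would suffice. She should run uncorrected and enzyme-positive controls beside fluorescent standards, and accept rescue when the corrected cultures produce galactosylceramide clearly above the uncorrected background.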